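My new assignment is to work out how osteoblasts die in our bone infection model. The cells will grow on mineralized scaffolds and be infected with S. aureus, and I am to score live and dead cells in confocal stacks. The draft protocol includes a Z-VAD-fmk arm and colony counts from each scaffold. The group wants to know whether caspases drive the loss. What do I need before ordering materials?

There will be two organisms' proteases in each scaffold, and I can't assume the drug picks out the host's. It inhibits purified staphopain A, which S. aureus uses to kill epithelial cells faster. I don't know that osteoblasts respond likewise. Losing the protease has no clear effect on human neutrophil death, so cell type may matter, and I need to check in bone cells.

Could the colony counts settle it? They couldn't, because bacteria with an inhibited protease might be present in perfectly normal numbers. If treated scaffolds hold fewer dead cells, my result is "Z-VAD-fmk-sensitive osteoblast death", whatever grows on the plates.

The group's question calls for evidence that the cells need caspases to die. Adding an active-caspase stain to the stacks wouldn't supply that. The thing to try is seeding scaffolds with caspase-deficient or matched control osteoblasts, infecting both without inhibitor, and seeing whether the deficient cells fare better relative to their uninfected baselines.

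I'll put the knockout reagents on the first order and make that comparison the basis of my answer.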